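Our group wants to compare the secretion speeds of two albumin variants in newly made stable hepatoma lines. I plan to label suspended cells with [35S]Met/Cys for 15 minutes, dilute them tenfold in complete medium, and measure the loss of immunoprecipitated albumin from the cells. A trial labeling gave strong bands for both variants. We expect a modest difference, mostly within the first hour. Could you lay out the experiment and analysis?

With a modest, early difference, the priority is to establish that the pulse ends when you think it does. Any albumin labeled after dilution replaces some of what has left, so secretion appears slower. If your lines differ in this respect, you could wrongly credit the variant. Incorporation can persist for up to 30 minutes in certain trypanosome lines, but that evidence is narrow and does not show that your cells will behave likewise.

1. Set up a short pilot for each line, with plain chase medium and with cycloheximide. A final concentration of 10–100 µg/mL is a starting range that you must confirm.
2. Warm the media and add the drug in advance. End the pulse with nine volumes, mix, and put the first aliquot straight on ice. Take more at 5, 10, 20 and 30 minutes.
3. Recover albumin from both cells and supernatant, and add the signals together. The total should be roughly constant. If it keeps growing, labeling has continued. If it shrinks, investigate degradation or recovery.
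4. Leave the drug out if plain medium gives flat totals. If either line shows a rise, give both the lowest dose that stops incorporation. Do not simply start the curve at its highest point, because albumin is already moving through the pathway by then.
5. Compare the later decay in treated and untreated cells, since halting translation may itself change secretion.
6. Run three biological replicates, sampling closely in the first hour and continuing for about four hours. Look for cellular signal that never rises and that falls as secreted signal builds.
7. Fit the cellular fraction remaining to F(t) = exp(−kt), checking that the curve describes the data. Report ln(2)/k with a confidence interval for each variant.

Treat half-times beyond your last sample as rough, and be careful when comparing drug-treated values with drug-free ones.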